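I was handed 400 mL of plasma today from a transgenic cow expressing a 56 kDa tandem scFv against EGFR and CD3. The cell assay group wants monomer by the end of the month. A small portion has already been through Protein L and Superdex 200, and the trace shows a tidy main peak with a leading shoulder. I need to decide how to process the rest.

I can't judge purity from that trace. Whatever the binding charts say, Protein L eluates from cow plasma can contain IgG, albumin bound to product, and kappa chains near 50 kDa that would sit inside my main peak.

Our construct has no Fc, which makes Protein G useful: it should hold the IgG and let product through. I'll confirm that on an aliquot, since experience across constructs is thin.

I'll precipitate at 50% ammonium sulfate saturation, redissolve in PBS and capture on Protein L. After acid elution, neutralization and exchange into PBS at pH 7.2, I'll collect the Protein G flow-through. ELISA will give me removal as 1 − (IgG mass after / IgG mass before), and I'll track product recovery alongside it.

After Superdex, I'll silver-stain about 500 ng per fraction on 8% gels. A 50 kDa band that drops to 25 kDa on reduction points to light-chain dimers. I'll blot for albumin and product, then pool the cleanest fractions behind the shoulder. Any lingering kappa calls for an antigen-negative assay control.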